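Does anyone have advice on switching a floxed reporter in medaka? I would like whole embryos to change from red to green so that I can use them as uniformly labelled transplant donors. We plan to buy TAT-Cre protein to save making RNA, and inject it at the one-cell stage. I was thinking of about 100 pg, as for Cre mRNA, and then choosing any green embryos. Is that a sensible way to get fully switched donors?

Equal masses of Cre protein and Cre mRNA do not give equal recombination. In zebrafish, 100 pg of codon-improved mRNA works, whereas 100 pg of TAT-Cre does nothing detectable and 0.5 ng mostly makes mosaics. The gap may come from each mRNA being translated many times, or perhaps from some of the purified protein being inactive.

About 1 ng leaves roughly two thirds of zebrafish carriers healthy and fully switched, while at 10 ng only about half the embryos stay healthy. For medaka, I would take 1–2 ng as a first guess, beginning with 2 nL at 1 µg/µL if the cell tolerates that volume.

Split a clutch among 0.5, 1, 2 and 5 ng and a mock injection, using calibrated drops into the cell itself. Check early health, then score colour at the equivalent of a four-day zebrafish larva. Mosaics are green too, so require loss of red, and test a few by PCR for the unrecombined allele. Make your donors with whichever dose yields the most healthy, completely switched fish.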